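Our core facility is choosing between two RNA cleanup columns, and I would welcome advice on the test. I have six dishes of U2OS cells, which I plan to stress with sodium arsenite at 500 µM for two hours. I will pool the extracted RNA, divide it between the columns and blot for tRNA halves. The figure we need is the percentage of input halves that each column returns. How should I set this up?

Your pooled arsenite RNA suits this job.

1. Blot a little of it first for 5′ tRNA-Gly-GCC halves. Laboratories do not all see the same stress responses, so make sure yours gave a measurable band.
2. Reserve some input, and pass equal aliquots through at least three columns of each type.
3. Run equivalent fractions of input and eluate on one gel, keeping the exposure unsaturated.
4. Calculate recovery as 100 × eluate half signal ÷ input half signal. Avoid normalizing to intact tRNA, which the columns may retain differently.

I would change the treatment only if you meant to show that oxidation produced the fragments. N-acetylcysteine fails to stop arsenite-induced cleavage, so that claim is better tested with 100 µM menadione for two hours, where this antioxidant does stop it. Menadione also yields more, because it combines the release of RNases from RNH1, seen with arsenite, and the inhibition of RTCB ligase, seen with peroxide.

Your endpoint, however, is recovery from a shared input. It involves no claim about what happened inside the cells, so proceed as planned.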